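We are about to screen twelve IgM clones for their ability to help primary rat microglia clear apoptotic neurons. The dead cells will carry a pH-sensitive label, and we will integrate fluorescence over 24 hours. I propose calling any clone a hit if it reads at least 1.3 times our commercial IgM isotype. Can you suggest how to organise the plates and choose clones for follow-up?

Change the hit rule so that it refers to vehicle. If your isotype reduced the signal by just a quarter, clones with no activity would pass your cutoff. Suppression is known with ChromPure Human IgM in rodent microglia fed myelin, though it does not extend to every cargo, so check it with your product and dead neurons.

Reserve vehicle and isotype wells on each screening plate, with the same microglia and cargo as the clone wells. Keep buffers identical and IgM concentrations equal, and run the screen on at least three independent cultures.

After removing background, compute clone/vehicle, clone/isotype and isotype/vehicle per culture, using log ratios for the confidence intervals. An isotype/vehicle value close to 1 means that your original rule would have served about as well.

Apply your 1.3-fold threshold to clone/vehicle, and require its interval to sit above 1. Among those clones, follow up the ones whose clone/isotype interval is also above 1, which supports specificity.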